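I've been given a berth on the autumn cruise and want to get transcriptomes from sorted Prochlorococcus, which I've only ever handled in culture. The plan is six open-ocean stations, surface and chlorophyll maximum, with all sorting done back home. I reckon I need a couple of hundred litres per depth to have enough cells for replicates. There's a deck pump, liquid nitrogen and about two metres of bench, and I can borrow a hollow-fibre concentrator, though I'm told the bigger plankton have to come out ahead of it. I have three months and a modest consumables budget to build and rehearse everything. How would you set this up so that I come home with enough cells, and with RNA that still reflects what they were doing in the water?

I would concentrate just 2 to 5 L per replicate and freeze it quickly. At 50,000 to 200,000 cells/ml, 2 L holds at least 100 million Prochlorococcus, while a low-input library needs roughly a few million sorted cells. Processing 200 L mainly gives the RNA time to change, and its half-life is only minutes.

Take triplicates from Niskin bottles if available, at the same local time, because expression is strongly diel. Screen through 20 µm nylon mesh. If you need a cartridge for larger volumes, start with 35 µm pleated polypropylene and check recovery, since products vary. Even at 20 µm, spun or pleated cartridges can trap much of the picoplankton among their fibres, and sorting will remove the extra plankton a coarser one admits.

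Concentrate to about 20 to 50 ml at ambient temperature and matched light, with a bubble trap ahead of the hollow-fibre unit, then freeze aliquots in liquid nitrogen, aiming for 15 minutes overall. If the unit is too slow or holds too much volume, filter gently onto 0.2 µm polycarbonate and resuspend.

Also filter and immediately freeze 1 to 2 L of whole water per depth. This reveals handling artefacts and provides a fallback metatranscriptome.

Spend the three months rehearsing through to sequencing, using culture diluted to ocean density. Count cells after every step, and compare plain freezing, 7.5% DMSO and RNAlater for recovery, fluorescence and RNA quality. Avoid glutaraldehyde except for count samples. Thaw one aliquot at a time, sort cold into lysis buffer, and use random priming with rRNA depletion. Test the sorter on high-light cells, since surface Prochlorococcus are very dim.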